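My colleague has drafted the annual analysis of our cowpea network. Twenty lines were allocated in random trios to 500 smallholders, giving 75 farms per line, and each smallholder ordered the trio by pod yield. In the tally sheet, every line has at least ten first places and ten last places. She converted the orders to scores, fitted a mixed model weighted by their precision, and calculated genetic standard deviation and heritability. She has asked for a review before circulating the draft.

Keep her approach and report the genetic SD without adjustment. The danger with this kind of analysis arises when some lines almost always win or lose, typically because genetic SD is around twice the residual SD or greater and replication is thin. Their scores become so uncertain that they drop out of the weighted fit, leaving too small a spread. Here every line finishes repeatedly at both ends, so each score is bounded from above and below. For such overlapping material, about 30 farms per line generally do, and she has 75.

The draft should document these routine steps so that others can repeat them.

1. Fit the orders with a Thurstonian model, using normal errors, a residual variance of one and a reference line with mean zero. The resulting means m are in residual SD units.

2. Obtain their covariance matrix by inverting the observed information matrix.

3. Choose quasi-variances q to minimize the sum, across all pairs, of [log(qi + qj) − log Var(mi − mj)]². Unlike the raw variances, these hardly change with the reference line.

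4. Include a plot of q against m. Some upward curvature at the ends is ordinary and calls for no action.

5. Fit mj = intercept + gj + ej by REML, where g is the random line effect and the weights are 1/q. Take the square root of the variance of g as the genetic SD.

6. Compute Cullis heritability as 1 − v/(2 × genetic variance), with v the mean prediction error variance of differences between pairs of lines.

Readers should be told that ranks usually give lower heritability than weighed harvests, and that any figure below about 0.25 is uncertain and possibly overstated. With those details included, the draft can go out, and no extra farms are needed.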